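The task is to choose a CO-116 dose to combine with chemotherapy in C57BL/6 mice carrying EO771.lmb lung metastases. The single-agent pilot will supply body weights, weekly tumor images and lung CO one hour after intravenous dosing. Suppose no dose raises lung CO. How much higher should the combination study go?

Compare tumor growth at each dose with growth on its matched CO-depleted product before escalating anything. In this model, CO-116 can slow metastases with no measurable rise in lung CO at one hour, so chasing a rise can take you past a dose that already works. Fit log bioluminescence against day, treatment and their interaction, using generalized estimating equations clustered by mouse. Look for a meaningful negative interaction with its whole 95% confidence interval below zero, and confirm by histology. Carry the lowest tolerated dose that qualifies into the combination study.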